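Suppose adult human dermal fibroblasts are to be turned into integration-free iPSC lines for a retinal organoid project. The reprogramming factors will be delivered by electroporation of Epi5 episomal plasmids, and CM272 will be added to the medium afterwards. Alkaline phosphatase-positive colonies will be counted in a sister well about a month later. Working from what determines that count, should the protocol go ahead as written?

Colony number equals the cells plated times the fraction that reprogram, and CM272 shifts that fraction differently for different vectors. Added after Sendai transduction of human fibroblasts, it takes the fraction to zero, which no extra plating can offset. Epi5 is also integration-free, but it consists of episomal plasmids. With those, adding CM272 after transfection raises the fraction, so the same number of cells gives more colonies. Use the lentiviral condition of 200 nM for 48 hours as a starting point to adjust, keep the drug and proceed in the planned order.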